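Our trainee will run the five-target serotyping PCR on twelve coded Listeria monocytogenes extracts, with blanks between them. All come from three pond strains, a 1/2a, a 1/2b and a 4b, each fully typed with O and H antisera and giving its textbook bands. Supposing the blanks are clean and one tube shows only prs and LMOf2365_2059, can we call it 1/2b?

Reagent contamination is the obvious concern, and clean blanks would answer it. The subtler issue is naming environmental organisms by markers, which misleads when an unexamined type shares the signature. Among unknown surface water isolates, those two bands can come from a 4b clone without LMOf2365_1900, or from 1/2a strains that lost lmo0737 and acquired LMOf2365_2059. Repeating the PCR exposes neither, so such isolates need serology or core-genome assignment.

That error requires one of those strains to be among the candidates. You have just three candidates, with both antigens and bands established, and only one gives this pattern. Yes, have the trainee read the key as usual and record 1/2b.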